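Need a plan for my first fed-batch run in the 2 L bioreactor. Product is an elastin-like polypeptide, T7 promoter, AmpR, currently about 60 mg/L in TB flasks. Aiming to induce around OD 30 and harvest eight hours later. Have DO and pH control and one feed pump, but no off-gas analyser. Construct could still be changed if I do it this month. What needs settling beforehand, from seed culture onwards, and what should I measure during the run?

Switch to KanR this month, because dense cultures rapidly destroy ampicillin and carbenicillin. Use T7lac with lacI to limit leakiness, and recheck expression in flasks.

Take a fresh BL21(DE3) transformant through LB into a defined glucose seed medium, and inoculate at 5% while still exponential. Start with 1 L of Riesenberg-type medium containing 15 to 20 g/L glucose and 100 µg/mL kanamycin, since high phosphate weakens selection. Hold 30 °C, pH 6.8 with ammonia, and 30% DO. Arrange antifoam and supplemental oxygen beforehand, as oxygen transfer is your likeliest limit.

When DO spikes, around OD 15 to 20, feed 500 g/L glucose with magnesium sulfate through a calibrated pump. Start near 5 mL/h and increase exponentially at 0.12 to 0.15 per hour. At OD 30, add 0.5 to 1 mM IPTG and hold the feed constant.

Measure OD, glucose and ideally acetate hourly, and log base, feed and stirring. Briefly pausing the feed should raise DO within a minute or so. If it doesn't, suspect overfeeding and cut back. Save pellets every two hours for a small transition cycling prep, since ELPs stain poorly with Coomassie, and plate with and without antibiotic at induction and harvest.

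If yield per cell disappoints despite good plasmid retention, supplement with proline and glycine or yeast extract next time. If you keep AmpR and retention falls after induction, a weaker bla ribosome binding site may delay the loss, probably by reducing burden, though yield may not rise. Test that version in flasks first, selecting at about 20 µg/mL ampicillin.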